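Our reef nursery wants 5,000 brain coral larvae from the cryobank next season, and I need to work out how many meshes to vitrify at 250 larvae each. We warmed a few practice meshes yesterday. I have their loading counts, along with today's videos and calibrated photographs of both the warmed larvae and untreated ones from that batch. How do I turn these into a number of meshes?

Most people would divide 5,000 by swimmers per mesh. However, vitrified larvae can apparently crack into convincing miniature swimmers, so you could deliver only a third to half of the intended tissue.

First count only well-formed bodies swimming forward. Estimate warmed and untreated volumes as (4/3)πb²c, where b is half the length and c half the width. If the distributions match, divide as usual. If warmed swimmers are much smaller, that answer is only a minimum. Multiplying it by mean untreated volume over mean warmed volume gives an unvalidated adjustment, so test settlement before committing.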